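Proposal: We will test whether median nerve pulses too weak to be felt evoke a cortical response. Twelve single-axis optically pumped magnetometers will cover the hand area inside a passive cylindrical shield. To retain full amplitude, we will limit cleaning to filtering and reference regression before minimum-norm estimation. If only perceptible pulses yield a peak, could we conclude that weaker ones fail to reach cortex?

Review: You are treating the size of a signal as a measure of sensitivity. A small effect can become easier to see after a step that shrinks it, provided that its surroundings shrink more. In your shield, near-uniform interference may outlast regression and conceal the weaker response, so that a detection limit passes for a physiological threshold.

Please include first-order homogeneous field correction provisionally, after regression. For ordinary median nerve responses, it can improve signal-to-noise ratio and localisation despite halving sensor amplitudes. Remove bad channels beforehand, correct the lead field to match, and invert at three below the channel count. Run separate trials with perceptible pulses through both pipelines, and keep the correction if the ratio improves across participants and peaks near the central sulcus. Only then analyse the weak pulses, reporting any absence as an upper bound.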